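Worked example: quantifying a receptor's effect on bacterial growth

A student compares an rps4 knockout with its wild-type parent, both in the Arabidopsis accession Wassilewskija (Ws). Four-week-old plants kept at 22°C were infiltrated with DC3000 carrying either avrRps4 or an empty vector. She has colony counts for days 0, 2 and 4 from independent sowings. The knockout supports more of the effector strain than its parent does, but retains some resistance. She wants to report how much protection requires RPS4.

Before analyzing such counts, consider the genetic background. In Columbia, an RPS4 knockout can resist like wild type at 22°C yet be fully susceptible at 24°C, partly because SNC1 supplies backup resistance in cooler conditions. Columbia experiments are therefore best run near 24°C, and a null result should be retested across temperatures before it is called redundancy. Reports of this shift are inconsistent among laboratories, so anyone using Columbia should verify it at both settings.

These plants are Ws, which lacks functional SNC1, and the knockout already has a phenotype. That source of masking is absent, so the student can analyze her existing counts in the ordinary way.

1. Convert each count to log10 CFU per unit leaf area. Check that day 0 values are similar across genotypes and strains, so that later differences reflect growth.

2. Compare the two genotypes' empty-vector counts. Lower growth in the mutant would indicate elevated basal defense, which should be reported separately.

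3. For each genotype, sowing and later sampling day, calculate protection as the mean log10 count with empty vector minus the mean log10 count with avrRps4. Confirm that wild type is substantially protected. One unit represents a tenfold reduction.

4. Subtract knockout protection from wild-type protection. This estimates the nonredundant contribution of RPS4.

5. Average that estimate across the independent sowings, keeping the days separate, and give its confidence interval.

6. State the accession and temperature with the result, along with light and humidity.

The protection left in the knockout can be reported as RPS4-independent resistance. Some backups persist with mild warming, and identifying this one would take single and double mutants of candidates such as RPS4B. Her present question needs no further infections: the calculated difference is the contribution of RPS4 in Ws at 22°C.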